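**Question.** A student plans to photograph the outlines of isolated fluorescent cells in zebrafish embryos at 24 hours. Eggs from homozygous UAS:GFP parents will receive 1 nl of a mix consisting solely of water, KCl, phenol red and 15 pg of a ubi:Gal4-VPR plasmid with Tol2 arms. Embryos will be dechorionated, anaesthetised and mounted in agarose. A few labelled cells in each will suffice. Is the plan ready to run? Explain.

**Model answer.** Patchy expression, the standard objection to plasmid injection, is welcome here because isolated cells are wanted. A more serious question arises from pairing a potent activator with a promoter active in all tissues, since a foreign regulator can become harmful when many cells keep making it. Indeed, with transposase, this amount of Gal4-VPR plasmid is almost uniformly lethal by day five, and one would change to the better tolerated QF-VPR.

However, the mix contains no transposase, and Tol2 arms cannot transpose by themselves. Injected alone, this plasmid causes no evident harm, probably because its expression is short-lived and scattered. Such expression is all that the student requires.

The plan is ready. The student should keep the driver and dose, inject the usual number of eggs, and mount embryos with well-separated green cells at 24 hours.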